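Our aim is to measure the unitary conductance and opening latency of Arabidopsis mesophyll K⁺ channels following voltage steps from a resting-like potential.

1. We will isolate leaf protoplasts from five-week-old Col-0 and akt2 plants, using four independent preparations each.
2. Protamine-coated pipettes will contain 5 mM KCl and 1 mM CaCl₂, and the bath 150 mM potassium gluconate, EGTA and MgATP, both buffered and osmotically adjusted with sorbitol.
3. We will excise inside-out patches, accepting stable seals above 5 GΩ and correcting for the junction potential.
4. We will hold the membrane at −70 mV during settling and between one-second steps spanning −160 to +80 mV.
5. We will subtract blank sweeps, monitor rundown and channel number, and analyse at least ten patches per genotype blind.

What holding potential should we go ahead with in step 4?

With 5 mM potassium outside and 150 mM on the cytoplasmic face, I get a potassium equilibrium potential near −86 mV, or a few millivolts less negative using activities. A hold at −70 mV lies just above that, so it should drive little standing potassium current. The steps to −160 and +80 mV give ample driving force for measuring unitary currents in both directions.

For latency, the channels need to be mostly closed before each step. The inward rectifiers generally need potentials more negative than about −100 mV, while the outward rectifiers in 5 mM external potassium should open mainly at potentials positive to −70 mV. Would a more negative hold reset them better? Once the outward channels are closed, I see little to gain. Going further could lengthen their latency by populating deeper closed states, begin opening inward channels and strain the seal during settling. Moving towards zero would be gentler on the patch, but would open outward channels and abandon the resting-like starting condition.

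AKT2 is a partial exception because its weakly rectifying mode can be open at −70 mV. Those openings give a conductance but no first latency. That mode remains active across the practical voltage range, however, so another holding potential would not solve the problem, and the knockout helps identify it.

I also wondered whether the prolonged hold would cost too many patches, but −70 mV is a modest load for a stable seal above 5 GΩ. The corresponding leak is at most 14 pA, and blank subtraction handles leak and capacitive transients during the steps. Rundown could lengthen apparent latency and multiple channels could shorten it, but both are monitored. The sizeable gluconate junction potential is already corrected. Any surface charge effect of protamine would be shared by the genotypes and gives me no basis for choosing a different voltage.

I am fairly confident that step 4 is right as written. Go ahead with a membrane potential of −70 mV, cytoplasmic side relative to extracellular side, which for these inside-out patches means the pipette is at +70 mV relative to the bath after junction correction.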